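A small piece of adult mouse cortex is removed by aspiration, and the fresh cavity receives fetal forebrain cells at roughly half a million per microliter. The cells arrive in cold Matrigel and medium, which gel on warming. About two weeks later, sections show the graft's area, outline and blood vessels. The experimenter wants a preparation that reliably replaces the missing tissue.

Graft area reflects both retaining cells and letting them fill the cavity. Firm-gel guidance, 3-4 mg/mL, considers matrix alone. Here, walls and packed cells plausibly share the load, while softness may aid spreading, although this explanation is untested. Less matrix should therefore suffice. Mix one volume of 10 mg/mL Matrigel with four of medium, giving 10/(1 + 4) = 2 mg/mL. Enriching to 1:3 or 1:2 invites border gaps and variable size, whereas 1:5 tends toward smaller, possibly more vascular grafts. Because support is sparse and laboratories differ, confirm fill and vascularity against the neighboring ratios yourself.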